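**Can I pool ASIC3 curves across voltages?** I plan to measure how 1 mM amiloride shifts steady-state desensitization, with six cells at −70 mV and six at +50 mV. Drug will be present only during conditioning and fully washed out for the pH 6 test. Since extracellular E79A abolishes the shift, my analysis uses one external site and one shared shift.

**Best answer**

Most people would worry about unequal block of the test current, but complete washout deals with that.

I'd question building the analysis on a single loss-of-response mutant. Altering one working part can stop several processes, inflating the role of the one you had in mind. In yeast's origin recognition complex, a mutation used to prevent ATP hydrolysis can also impair DNA binding, so hydrolysis gets undue credit.

E79A changes desensitization without any drug, so its defect may lie in gating rather than binding. It cannot justify assuming voltage independence.

Don't pool. The shift is known to fall to about 0.1 pH units at +50 mV, where block weakens, so an average would overstate it there and understate it at −70 mV. Fit each voltage separately, with free slopes and concurrent controls, and compare control-minus-drug midpoints. Give other effects their own comparisons too, since slowing of desensitization persists at positive voltage.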